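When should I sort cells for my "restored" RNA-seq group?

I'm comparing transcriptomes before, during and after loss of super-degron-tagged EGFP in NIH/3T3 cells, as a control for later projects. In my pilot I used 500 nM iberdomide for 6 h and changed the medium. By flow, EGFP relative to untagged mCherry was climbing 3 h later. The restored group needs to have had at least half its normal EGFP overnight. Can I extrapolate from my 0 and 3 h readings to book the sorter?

Repeat the pilot at 10 nM before you book anything. After doses of 100 nM to 1 μM, the rise at 3 h is followed by a fall by 6 h. Extrapolating your two points could therefore put cells that are still depleted into your restored group. Lingering drug might explain the fall, though that is unproven, and you shouldn't expect a second wash to cure it.

Your depleted group will hardly suffer. Ordinary mouse cereblon clears roughly 85–90% of the reporter in 6 h at 10 nM.

Run 1, 3 and 30 nM alongside, plus washed vehicle and continuously treated controls. Measure before treatment, at the medium change, and 3, 6 and 24 h later. Normalize background-corrected EGFP/mCherry to vehicle, then take the smallest adequately depleting dose whose later readings stay near or above the 3 h reading.

With 10 nM, about 70% should return within 3 h and still be there the next day. If your pilot confirms this, sort at 24 h, and label the group "partially restored."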